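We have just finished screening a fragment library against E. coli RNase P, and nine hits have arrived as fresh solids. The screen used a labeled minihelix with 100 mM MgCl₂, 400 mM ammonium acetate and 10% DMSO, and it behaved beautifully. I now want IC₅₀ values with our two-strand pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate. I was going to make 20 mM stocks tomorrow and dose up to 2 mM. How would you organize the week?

Leave the solids dry for one more day. I expect 10% DMSO to make your mimic assay much slower, and perhaps unusable. A minihelix reaction rich in Mg²⁺ and salt can shrug off 30%, whereas the same enzyme cutting a pre-tRNA-like substrate with fewer ions may manage only about 2%.

On Monday, run the mimic in its intended buffer with DMSO at 0, 0.5, 1, 2, 5 and 10%. For each, calculate initial rate with solvent / initial rate without it, and regard values near one as safe. Your design demands 100 × 2 mM / 20 mM, which is 10% solvent. My expectation rests on a small number of bacterial assays, so go ahead with DMSO if that level proves safe.

On Tuesday, settle the stocks. Staying at 2% DMSO would take 100 mM solutions, which some fragments may not reach. The alternative I would try is 20 mM in PEG 200, made directly from solid. That gives 10% final PEG, a level at which this kind of assay can yield good curves. Repeat Monday's series with PEG, and test a little of each fragment for solubility in both stock and buffer.

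On Wednesday, follow cleavage over time in the selected solvent and pick readings within the linear stretch. Run the curves with equal solvent at all doses. Reserve some wells for no solvent at all, because percent-of-vehicle values cannot show what the vehicle has cost you.

On Thursday, resolve the products on a denaturing gel to weed out fragments that only alter fluorescence.

On Friday, begin testing the survivors for direct binding to the enzyme and for substrate displacement that increases with dose. Include substrate RNA alone to catch fragments that bind it instead. Do not reject a hit just because its potency has moved. With substrate, buffer and solvent all changed, shifts of around tenfold either way are possible.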